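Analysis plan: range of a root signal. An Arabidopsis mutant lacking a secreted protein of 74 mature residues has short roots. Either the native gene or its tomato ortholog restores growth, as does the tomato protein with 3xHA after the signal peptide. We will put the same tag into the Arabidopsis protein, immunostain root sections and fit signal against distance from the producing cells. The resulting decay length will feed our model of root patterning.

Fitting will wait until the imaged fusion has shown rescue. The tomato result cannot supply that evidence, because orthologs with the same function can differ in terminal packing, charge and processing. The Arabidopsis fusion could be wholly inactive and still form a convincing extracellular gradient.

1. We will build the planned fusion, a single-HA version and a C-terminal version together, while maintaining the tagged tomato lines.
2. Each pilot will use ln(0.05)/ln(1 − p) lines, rounded up, where p is the rescuing fraction of untagged lines. An equally active fusion then has a 95% chance of yielding a rescuer.
3. We will measure root length against wild type, mutant and untagged complement, and check secretion and size. Constructs secreted intact without rescue across the pilot will be replaced.
4. If no native fusion works, we will fit the tomato fusion and label its decay length a surrogate estimate.
5. We will blot root fractions for untagged Arabidopsis protein, with compartment markers and a cell rupture control. Agreement will support the compartment, although the native decay length will remain unmeasured.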